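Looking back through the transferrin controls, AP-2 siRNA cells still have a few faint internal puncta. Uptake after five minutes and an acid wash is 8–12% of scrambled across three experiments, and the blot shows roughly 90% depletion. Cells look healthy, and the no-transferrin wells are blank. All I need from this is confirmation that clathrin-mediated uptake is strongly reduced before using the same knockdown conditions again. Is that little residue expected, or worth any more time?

That residue is expected, and it isn't worth more time. Uptake at 8–12% of scrambled across three experiments, with about 90% depletion, confirms that clathrin-mediated uptake is strongly reduced.

The faint puncta most likely reflect the remaining AP-2, which can still support a few coated pits, perhaps with a little uptake by other routes. Pushing the knockdown harder risks making healthy cells sick for very little gain.

Use the same conditions again, keeping the interval after transfection the same, and describe uptake as reduced by about 90%.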